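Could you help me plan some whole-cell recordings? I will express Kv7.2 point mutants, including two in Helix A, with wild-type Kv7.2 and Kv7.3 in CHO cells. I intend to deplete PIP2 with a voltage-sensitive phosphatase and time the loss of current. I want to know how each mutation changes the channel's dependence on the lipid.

A quick reading would call any slowly decaying mutant a tighter binder. Yet in CHO cells, channels containing Kv7.2 A337T or A337G decay more slowly than wild type while needing more PIP2.

Measure absolute current density at +40 mV for every mutant and wild type, with and without the PIP2-synthesizing enzyme PIP5K. Wild-type current should rise if the enzyme is working. Measure decay and recovery separately. If a slow mutant starts low and catches up with PIP5K, report a greater PIP2 requirement with a slowed response, and leave its affinity unranked.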